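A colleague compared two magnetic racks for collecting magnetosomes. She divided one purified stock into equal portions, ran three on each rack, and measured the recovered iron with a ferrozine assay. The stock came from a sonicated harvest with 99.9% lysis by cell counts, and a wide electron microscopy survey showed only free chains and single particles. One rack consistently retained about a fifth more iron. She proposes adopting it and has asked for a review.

Her conclusion is sound. Iron overstates free magnetosomes when incomplete lysis leaves magnetic whole cells in the product, along with their unreleased crystals and their other iron. That can make a weak extraction appear to be the most productive one. Here, however, both racks received the same stock, which was almost completely lysed and showed no cells, so cell carryover cannot explain the gap. Total iron is a reasonable measure of magnetosome mass in these samples. She should report recovered iron divided by input iron and adopt the rack that retains more.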